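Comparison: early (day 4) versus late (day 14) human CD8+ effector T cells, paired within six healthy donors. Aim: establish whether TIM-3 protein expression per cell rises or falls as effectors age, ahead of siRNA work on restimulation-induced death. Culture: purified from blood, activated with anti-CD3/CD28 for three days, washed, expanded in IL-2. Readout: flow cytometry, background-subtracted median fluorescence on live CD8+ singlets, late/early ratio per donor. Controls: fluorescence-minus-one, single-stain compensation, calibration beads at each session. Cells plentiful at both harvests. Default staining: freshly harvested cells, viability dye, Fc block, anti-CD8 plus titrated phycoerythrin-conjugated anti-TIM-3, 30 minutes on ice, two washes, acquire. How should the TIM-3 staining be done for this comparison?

I need the direction of change in TIM-3 protein per cell between days 4 and 14. The beads cover instrument drift, pairing covers donor differences, and the fluorescence-minus-one controls account for the higher autofluorescence of blasts. Titration should keep the antibody from being limiting.

What does the antibody reach, though? On intact cells on ice, it labels only the surface. TIM-3 also passes through the secretory pathway, can reside in intracellular vesicles and can be shed. Surface signal tracks total protein only if the exposed fraction stays similar, and I can't assume that when comparing blasts one day out of stimulation with cells that have spent eleven days in IL-2.

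How large a change would matter? If early cells had 100 units with 80% on the surface, and late cells had 150 with 30% on the surface, I would measure a ratio of about 0.56 when the true ratio was 1.5. Those numbers are illustrative, but a less than threefold redistribution reverses the answer, and all six donors could agree on the wrong direction. It could also mislead the siRNA work, since knockdown depletes internal protein too, and surface-dim cells might still hold plenty.

I therefore need a permeabilised stain. The surface measurement remains useful for ligand access during restimulation, and cells are plentiful enough for both. Fixation can alter the epitope and background, so the live-cell titration and controls won't automatically transfer.

I will split each harvest after viability dye, Fc block and CD8 staining. One aliquot gets the default surface stain. The other is fixed, permeabilised and stained for total TIM-3, using the same clone, validated and titrated under those conditions, with its own identically processed fluorescence-minus-one control. I will calculate late/early ratios separately and use the total stain to decide whether expression rises or falls.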